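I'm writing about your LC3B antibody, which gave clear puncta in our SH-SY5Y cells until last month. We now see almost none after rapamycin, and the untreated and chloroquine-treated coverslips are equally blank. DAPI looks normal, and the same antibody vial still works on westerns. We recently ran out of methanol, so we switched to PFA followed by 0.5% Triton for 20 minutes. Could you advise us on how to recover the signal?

The most likely cause is the new permeabilisation step. Twenty minutes in 0.5% Triton can extract membrane-bound LC3-II even after PFA fixation. Your working westerns suggest that the antibody is sound, and the blank chloroquine control points to a staining problem.

We suggest treating fresh coverslips with 50 µM chloroquine for four to six hours and comparing these conditions:

1. Return to 100% methanol at −20°C for 10 minutes, with no Triton afterwards. This is the surest fix, as it has already worked in your cells.
2. Until methanol arrives, fix in 4% PFA for 15 minutes, then permeabilise with 50 µg/ml digitonin for five minutes. Alternatively, use 0.1% saponin and keep it in the blocking and antibody solutions, because its effect is reversible.
3. Process one coverslip by your current method to confirm the cause.

Keep your usual antibody dilution, and check that your blocking and wash buffers are free of Triton. Restaining the blank coverslips is unlikely to help, since extracted LC3 cannot be recovered.

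If methanol restores the puncta but the gentler detergents do not, PFA may be masking the epitope, so stay with methanol. If every condition is blank, test your fluorescent secondary and imaging channel with another primary from the same host, as neither DAPI nor the western checks these. Should those work, please send us the lot number and your images.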